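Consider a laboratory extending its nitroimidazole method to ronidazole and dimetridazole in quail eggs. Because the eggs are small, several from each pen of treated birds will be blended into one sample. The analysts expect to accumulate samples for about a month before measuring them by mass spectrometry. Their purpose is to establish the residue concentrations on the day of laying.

The most important decision is where the blends spend that month. They should be frozen promptly at −20 °C, although refrigeration might seem adequate for a chemical analysis.

The reason comes from a related drug. In previously frozen egg homogenate from dosed hens, a month at 4 °C typically removes more than half of the metronidazole and about three quarters of its metabolite, hydroxymetronidazole. Low concentrations can become undetectable. At −20 °C both remain stable for a month, with modest losses by three months. Other nitroimidazoles and quail egg may behave differently, so the laboratory should adopt freezing and verify it for its own samples.

The verification has four steps.

1. Prepare several homogenates separately, following normal handling. Use unspiked eggs from treated birds, with residues that are low but clearly quantifiable, since added drug may not behave in the same way.
2. Measure every target compound in triplicate on the day of preparation.
3. Keep aliquots at both 4 °C and −20 °C for the longest intended delay.
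4. Repeat the measurements against freshly prepared standards.

When all aliquots match their initial values within assay variation, that delay and handling are acceptable. A fall in any refrigerated batch means that samples must be frozen on arrival. A fall in frozen aliquots too means that the assay needs checking and storage needs shortening. The procedure establishes whether loss occurs, and leaves its mechanism open.

Nothing done at the instrument substitutes for proper storage. Internal standards added during extraction miss earlier losses, and greater sensitivity measures only what is left. Nor can the metronidazole figures serve as correction factors. A blend already refrigerated for weeks without such verification should be frozen and reported with its history, a positive being a minimum and a negative inconclusive. All new blends should be extracted the same day, or frozen at once and analysed within a month.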